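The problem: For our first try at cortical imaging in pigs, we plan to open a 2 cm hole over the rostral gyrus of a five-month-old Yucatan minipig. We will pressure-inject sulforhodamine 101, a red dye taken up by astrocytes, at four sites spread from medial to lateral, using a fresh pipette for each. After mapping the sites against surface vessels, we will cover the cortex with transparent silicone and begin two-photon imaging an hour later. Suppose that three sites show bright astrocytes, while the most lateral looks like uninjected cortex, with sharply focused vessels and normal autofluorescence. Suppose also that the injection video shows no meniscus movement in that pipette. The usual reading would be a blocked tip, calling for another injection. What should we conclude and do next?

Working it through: A dark site could mean that dye never arrived, that it arrived and was not taken up, or that it is there and you cannot see it. Your observations separate these fairly well.

Visibility deserves a look because the pig's cortex is folded and the failed site is the most lateral. The surface could curve away from the objective, or lie under blood, thicker meninges or poorly seated silicone. Those problems should blur the vessels or dim the autofluorescence, however, and both look normal. Your vessel map also makes it unlikely that you are searching in the wrong place.

Uptake is the more interesting possibility, since I know sulforhodamine 101 does not label astrocytes equally well in every brain region. But three neighbouring sites show that the dye, the waiting time and the imaging work in this animal. A local biological difference would also leave the motionless meniscus unexplained. The same objection applies to an injection that went too deep or escaped into a sulcus, because either would still have drawn fluid from the pipette. Tissue damage fits poorly too, as it tends to leave bleeding or abnormal staining, whereas this site looks untouched.

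Could the video have missed a successful injection? A very small volume can move a meniscus imperceptibly, so I would not rely on the video alone. Here, though, the pipette shows no sign of losing dye and the tissue shows no sign of receiving it, and those are independent observations. Each site had a fresh pipette, so one isolated failure is unsurprising. A trapped bubble or a leaking holder could mimic a blocked tip, but these are also delivery failures, and seeing the replacement pipette eject would rule them out.

I am confident that the dye was not delivered, most probably because the tip was blocked, and the dark patch tells you nothing about lateral astrocytes. Reinject that site with a fresh pipette, confirming that it expels dye just before insertion, and image after the same one-hour wait.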